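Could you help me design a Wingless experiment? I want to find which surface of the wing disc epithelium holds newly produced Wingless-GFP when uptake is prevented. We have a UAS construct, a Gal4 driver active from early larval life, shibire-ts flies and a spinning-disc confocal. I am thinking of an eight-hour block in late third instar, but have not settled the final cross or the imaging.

Start with the gap between when your driver turns on and when your question begins. If production runs long before an intervention, what you see afterwards includes everything the tissue has retained. The most conspicuous deposit may then say little about current output. Your driver would lay down days of Wingless-GFP, and you could end up naming whichever surface that supply favours.

Hedgehog in the same tissue gives reason for caution. Expressed constitutively, it piles up on basal membranes when Dynamin is blocked. Induced at the onset of the block, it appears in apically biased puncta, with no such pile. Movement of older protein and a higher dose are both candidate explanations. I cannot tell you that Wingless shares this dependence on history, or which side it will prefer, so it needs its own comparison.

Build the cross with and without Gal80ts, putting wild-type Dynamin and a fluorescent marker in the producing cells. Rear both at 18°C and transfer them to 32°C for your eight hours. Include uninduced discs to reveal leakage, and unblocked ones to show what the block changes. Fix promptly, since cooling may restore uptake. Acquire sections every 0.5 µm from the lumen to the basal surface, and compare XZ views. If the two crosses disagree, use the Gal80ts discs to locate new Wingless.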